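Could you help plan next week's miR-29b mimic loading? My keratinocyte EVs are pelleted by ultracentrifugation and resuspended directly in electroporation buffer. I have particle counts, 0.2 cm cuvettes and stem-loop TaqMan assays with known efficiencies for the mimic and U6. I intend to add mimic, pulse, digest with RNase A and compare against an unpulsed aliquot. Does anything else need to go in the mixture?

Your mixture is fine as it stands. An extra ingredient is needed when EVs are held on antibody-coated beads, which adsorb enough mimic to obscure loading even after digestion. Those beads get poly(A) carrier before the cargo. Your resuspended pellet contains free EVs, so leave carrier out. It can lower measured loading in free preparations, possibly by impairing RNA extraction.

1. Divide one preparation into aliquots with equal particle numbers, so that every condition starts with the same material.
2. Add mimic directly. A reasonable starting concentration is 10 ng/µL, or about 0.7 µM.
3. Keep one aliquot unpulsed, and give others short pulses at 200 and 600 V. In your cuvettes these correspond to 1 and 3 kV/cm. Make sure beforehand that plain buffer does not arc.
4. Transfer each sample straight into 5 mM EDTA to discourage aggregation, and allow 45 minutes on ice.
5. Digest external RNA, starting with 200 µg/mL RNase A for 20 minutes at room temperature. Recover the EVs by your usual procedure, and extract RNA.
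6. Run both assays on samples with the same storage history, because freezing can reduce U6.
7. For each target, subtract the pulsed Ct from the unpulsed Ct to obtain ΔCt. Report E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, with each E expressed as fold amplification per cycle.
8. Treat a parallel pulsed aliquot with detergent plus nuclease. Enclosed mimic should become digestible, while persistent signal suggests aggregates, which pulsing can produce even without beads.

Choose the field that gives reproducible, detergent-sensitive enrichment. The amounts above are starting values that have not been established for your cells, so repeat the work with an independent preparation. You can then read the comparison with the unpulsed aliquot in the ordinary way. Whether the mimic acts in recipient cells is a separate experiment.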